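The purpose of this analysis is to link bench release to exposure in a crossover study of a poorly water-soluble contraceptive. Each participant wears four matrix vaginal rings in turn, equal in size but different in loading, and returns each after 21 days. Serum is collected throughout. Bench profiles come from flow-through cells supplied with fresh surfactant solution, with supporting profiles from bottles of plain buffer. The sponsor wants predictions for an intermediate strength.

Flow-through profiles arise as fresh medium sweeps drug away, so they reflect what the matrix can supply. Worn rings face only 0.5–0.75 mL of fluid, which may saturate despite absorption. Strengths that separate in the cells can therefore deliver nearly equal masses.

We will treat overlapping buffer profiles as a warning and test for a plateau using residual drug from at least two worn strengths, since bottles can saturate when the body does not.

Each flow-through profile will be fitted as a burst plus two exponential pools that together sum to the loading. Keeping the amounts fixed, we will divide both rates by (1 + γ), choosing γ to match mean initial minus residual drug at day 21. Each strength requires its own γ, because pooling would build in a rise that may not exist.

We will interpolate γ against loading and feed the slowed rates into a population pharmacokinetic model. As the evidence for this approach is narrow, we will predict a withheld strength, seeking total exposure and peak concentration within 10%.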